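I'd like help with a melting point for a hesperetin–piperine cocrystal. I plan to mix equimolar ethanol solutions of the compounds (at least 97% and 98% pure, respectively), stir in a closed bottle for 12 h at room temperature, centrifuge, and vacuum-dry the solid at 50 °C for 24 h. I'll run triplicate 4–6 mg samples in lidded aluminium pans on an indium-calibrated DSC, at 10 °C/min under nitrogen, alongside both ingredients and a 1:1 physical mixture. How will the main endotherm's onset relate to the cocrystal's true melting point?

Your calibration uses a metal that conducts heat much better than an organic powder, so thermal lag will not cancel perfectly. With 4–6 mg at 10 °C/min, though, that mainly broadens the peak and raises its maximum. The extrapolated onset should shift by only roughly a degree or less if indium was run under the same conditions.

Your product has also been through ethanol, unlike the comparison powders, so it could hold lattice solvent or water. Misleading you would require a solvate that survives a day under vacuum at 50 °C and then loses solvent just as it melts. That is unlikely here. Residual solvent would more probably give a separate, broad, earlier endotherm, and reweighing a vented pan after melting would reveal it, since one ethanol per pair is about 7% of the mass.

Finally, impurities or leftover starting material could depress the onset. Crystallization and removal of the liquor should reject much of the original 2–3% of impurities, leaving a small effect. Substantial free piperine would show as an extra event near or below its melting point of about 130 °C. The physical mixture may form cocrystal during heating, so a shared peak would not discredit your product.

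You can take the extrapolated onset of a single sharp main endotherm as the cocrystal's melting point, probably within roughly 1–2 °C, with any impurity bias making it slightly low. Report that onset with the heating rate, and expect the peak maximum a few degrees higher.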